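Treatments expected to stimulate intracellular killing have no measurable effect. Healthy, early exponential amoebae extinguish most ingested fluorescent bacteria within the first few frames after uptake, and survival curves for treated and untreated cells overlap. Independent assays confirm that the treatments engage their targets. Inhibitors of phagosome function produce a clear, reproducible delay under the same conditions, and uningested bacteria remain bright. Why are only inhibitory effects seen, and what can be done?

Most likely the assay is at its ceiling. Healthy amoebae already extinguish bacteria within a few frames, so a delay has plenty of room to show, while an acceleration falls between frames. Your controls make failed treatments and photobleaching unlikely.

If these are Dictyostelium, I would first harvest them later, since cells from denser cultures can destroy bacteria several times more slowly. This may not hold for your strains, so test untreated cells at 0.7, 2, 3.5 and 5 million per mL. Choose the lowest density giving a median extinction of about 15 to 20 minutes with normal movement and uptake. Then compare treatments on one split culture, since a denser control could mimic stimulation. A gain there may not extend to sparse cultures.

If that does not settle it, there are three explanations worth separating:

- Sampling is too slow to resolve a gain. Image every 5 to 10 seconds in fewer fields, timing each bacterium from phagosome closure. If the curves separate, frame rate was the problem.
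- Killing is already near its biological maximum, or is limited by a step your treatments do not affect. Give the cells a harder task or a partial handicap.
- Fluorescence loss mainly reports acidification. GFP is quenched by acid, so a treatment that boosts later killing or digestion could be invisible. Check with a more acid-tolerant reporter such as mCherry, and with viable counts.

For a handicap, titrate an inhibitor you already trust to a partial effect, then test vehicle, stimulant, inhibitor and both together. Choose one that acts outside the stimulated pathway, since it could otherwise block the benefit.

A more resistant target, such as an encapsulated Klebsiella strain, is better if you want to show enhancement in early exponential cells. In Dictyostelium, kil1 or kil2 mutants offer a slow background without a second drug, although improvement there demonstrates rescue and may not carry over to wild type.

Score roughly 50 to 100 bacteria per condition on each of at least three days, keep those still fluorescent at the end as censored observations, and treat days as the replicates. If the curves still overlap with a slow baseline and viable counts agree, the reasonable conclusion is that these targets do not limit killing under your conditions.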